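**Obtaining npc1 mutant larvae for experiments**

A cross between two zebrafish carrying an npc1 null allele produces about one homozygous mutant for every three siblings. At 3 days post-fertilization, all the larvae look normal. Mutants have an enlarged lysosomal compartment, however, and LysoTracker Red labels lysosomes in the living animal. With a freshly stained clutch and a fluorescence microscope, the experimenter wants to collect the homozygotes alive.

Identify mutants by how long they hold the dye. Freshly stained mutants are only slightly brighter than their siblings, so picking immediately admits many wrong larvae. Rinse three times, then leave the clutch in dye-free egg water for about two hours, dark and at 28.5°C. Extra rinses cannot replace this wait. Once wild types stained alongside have faded, keep larvae whose olfactory placodes, in front of the eyes, remain bright. Expect about a quarter to qualify. The supporting evidence is limited, so genotype bright and dim larvae from your first sort.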